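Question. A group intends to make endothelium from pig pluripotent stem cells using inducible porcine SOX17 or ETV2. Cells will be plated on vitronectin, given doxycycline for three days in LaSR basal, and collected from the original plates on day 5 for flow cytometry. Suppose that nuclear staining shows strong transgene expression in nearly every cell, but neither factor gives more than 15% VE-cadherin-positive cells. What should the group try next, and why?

Model answer. Transgene silencing is the obvious suspect, but strong expression in nearly every nucleus excludes it.

The design varies the instruction given to the cells while fixing the circumstances in which they receive it. Whenever a response depends on both, such a design cannot tell a weak instruction from unfavourable circumstances, because a variable that never changes leaves no trace in the comparison.

The fixed circumstances here include the base medium and continuous growth on one plate. Both can limit these factors in human cells. With the same three-day induction, SOX17 can yield under 5% VE-cadherin-positive cells if left in place and around 44% if replated sparsely, although this rests mainly on one line. Unpassaged ETV2 cultures can convert at about 30% in LaSR basal and above 90% in plain DMEM/F12. The mechanisms are unresolved, so pig cells may differ, but moving on to new genes now risks abandoning two that work.

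The group should therefore cross base medium with passaging before rejecting either factor. It should compare LaSR basal, mTeSR and plain DMEM/F12, with all additions held equal. For each, undisturbed wells should run beside wells dissociated with Accutase on day 2 and replated on laminin-511 fragment, initially at about 18,000 cells/cm², with 5 µM Y-27632 and uninterrupted doxycycline. Uninduced cells should receive the same handling. If the original conditions were limiting, at least one alternative should raise the positive fraction. Since passaging might merely select converting cells, the group should also calculate positive cells per starting cell, correcting for the share of the suspension replated, and judge each factor on both measures.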